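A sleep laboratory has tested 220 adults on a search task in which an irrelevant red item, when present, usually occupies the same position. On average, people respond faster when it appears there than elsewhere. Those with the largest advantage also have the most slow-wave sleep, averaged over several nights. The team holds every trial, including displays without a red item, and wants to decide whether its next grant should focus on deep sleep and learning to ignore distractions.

**1. What else could explain the finding behind the grant?**

Deep sleep might relate to distractibility. Calculate two scores from each person's mean correct response times (RT):

Suppression S = rare-location RT − frequent-location RT.

Capture C = rare-location RT − distractor-absent RT.

People who are strongly captured have more to suppress, so S inherits capture's associations, potentially at around half their strength. The displays without a red item let the team test this explanation.

**2. How can the team tell whether S measures people consistently?**

Randomly halve the trials within each condition, correlate the two sets of scores, and correct with 2r/(1+r). Average over thousands of splits, for both S and C. Estimate the reliability of the sleep measure, Y, across nights.

Next, plot odd-trial against even-trial scores. Flag bivariate outliers using minimum covariance determinant distances and a cutoff chosen beforehand, such as squared distance above 13.8. A few extreme people can supply most of the apparent reliability. Report it with and without them, because their scores may be genuine. The evidence for this problem comes mainly from one colour-singleton task, so the team needs its own estimates.

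**3. What result would justify the proposed focus?**

The association should survive both adjustment for capture and outlier removal. Compute S and C from separate sets of rare-location trials, since shared noise would distort the adjustment. Report the raw correlation and this partial correlation, each with an interval:

r(SY given C) = (rSY − rSC × rCY) / √[(1 − rSC²)(1 − rCY²)].

Noisy capture scores leave some confounding, so preferably fit all three conditions and Y hierarchically, with correlated participant effects, and apply the formula to each posterior draw. Repeat without the outliers.

If adjustment removes the association, the grant cannot claim a link specifically to learning. Expected correlations are also capped at √(reliability of S × reliability of Y), so a null with near-zero reliability leaves the sleep hypothesis open.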